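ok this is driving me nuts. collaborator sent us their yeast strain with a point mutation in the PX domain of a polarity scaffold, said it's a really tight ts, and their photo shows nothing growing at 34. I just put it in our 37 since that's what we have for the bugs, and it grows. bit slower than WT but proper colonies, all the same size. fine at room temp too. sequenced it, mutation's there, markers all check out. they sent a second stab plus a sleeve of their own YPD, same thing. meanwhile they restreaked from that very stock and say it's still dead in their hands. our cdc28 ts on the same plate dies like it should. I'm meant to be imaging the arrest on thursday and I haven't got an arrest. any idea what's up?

Try it at 34. They've shown that it's dead at 34 and you've shown that it grows at 37, and you could both be right. We tend to assume hotter is tighter, but occasionally a mutant fails only within a window. Some mutants of the polarity protein Boi1 fail at 35 yet grow at 37, possibly because heat raises the membrane lipid PI(4,5)P2 and props up a weakened PH domain. PX domains bind phosphoinositides too, though often different ones, so whether that applies to yours is a guess until you compare temperatures. Your checks have dealt with the strain and medium, uniform colonies argue against suppressors, and the dead cdc28 shows your incubator is hot.

Today, borrow an incubator or weigh down sealed plates in a water bath, and check it with a thermometer. Put the mutant, wild type and cdc28 on their YPD at room temperature, 34 and 37, adding 32 if you can. Ask your collaborator to run 34 and 37 side by side and measure their actual shelf temperature.

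For a same-day answer, grow cells to early log phase at room temperature, split them between shaking water baths at 34 and 37, and look hourly for four to six hours. A polarity establishment defect should give large, round, unbudded cells, but ask what their arrest looks like and when it appears. This also gives you the timing for Thursday.

If it arrests at 34, image at 34. Measure the temperature at the sample and use an objective heater if you have one, since an oil objective can pull it down several degrees. Avoid overshooting too, as a couple of degrees extra could lose you the arrest. If the stage isn't reliable, shift in the water bath and fix a time course in about 4% formaldehyde for ten minutes, checking that your fluorophore survives.

If it grows at a verified 34, the next suspects are their incubator running off its display, or a difference in inoculum or scoring day. Match their measured temperature and exact protocol, try 35 and 36 as well as 38 to 39 alongside wild type, and move the imaging until you've seen an arrest in a flask.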